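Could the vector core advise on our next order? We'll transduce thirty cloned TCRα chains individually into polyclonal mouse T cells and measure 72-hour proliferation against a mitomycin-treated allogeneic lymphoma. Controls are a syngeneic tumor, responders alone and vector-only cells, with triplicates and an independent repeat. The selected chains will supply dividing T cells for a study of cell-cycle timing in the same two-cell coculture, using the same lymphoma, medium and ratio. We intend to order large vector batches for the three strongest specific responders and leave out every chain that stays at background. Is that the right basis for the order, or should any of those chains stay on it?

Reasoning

The decision turns on whether a chain that stays at background could still be useful for the later study. An introduced TCRα chain pairs with many different endogenous β chains, so only a fraction of the resulting receptors may recognize the lymphoma. A chain could therefore score negative despite working well with its original partner. However, the later study also uses single α chains in polyclonal cells, so the same pairing limit will apply.

Proliferation can also miss real recognition. A lymphoma may provide poor costimulation or suppress division, and T cells can kill targets or secrete cytokines without dividing much. That would matter if the aim were to find cytotoxic receptors or chains that work in animals. Here the required product is dividing cells, with the same lymphoma, medium and ratio. A chain that recognizes the tumor but drives no division under those conditions would not supply them.

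False positives are the next consideration. Polyclonal T cells already contain alloreactive clones, and the activation used for transduction can leave residual proliferation. Vector-only cells and responders alone measure those contributions, while the syngeneic tumor exposes self-reactivity or nonspecific stimulation. Mitomycin limits the tumor's own contribution to the signal. Uneven transduction could shuffle the ranking or hide a good chain, but that would cost a candidate without invalidating three that demonstrably work. Triplicates and an independent repeat make a chance winner unlikely.

The screen thus measures the very behavior needed, in the setting where it will be used, and it is very likely a sound basis for the order. Large batches should be ordered for the three strongest reproducible, specific responders, and the chains that stay at background can be left off.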